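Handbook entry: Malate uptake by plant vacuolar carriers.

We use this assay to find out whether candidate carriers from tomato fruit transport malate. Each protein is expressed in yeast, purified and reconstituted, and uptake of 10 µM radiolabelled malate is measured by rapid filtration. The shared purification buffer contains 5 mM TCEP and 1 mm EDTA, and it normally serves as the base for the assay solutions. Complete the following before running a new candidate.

1. **Mark every ingredient with two or more acidic groups, including carryover.** Treat millimolar additives that share malate's binding groups as inhibitors until tested. Size is no protection, because surplus bulk can face the solvent.
2. **Replace the 5 mM TCEP.** This matters most. TCEP is a flexible tricarboxylate, and that much can silence a dicarboxylate carrier, so you could reject a true malate transporter. Use no reductant, β-mercaptoethanol, or TCEP at 0.5 mM or less.
3. **Titrate each marked ingredient.** Include additive-free and protein-free samples, and keep only concentrations that preserve the initial rate. EDTA may well pass, since not every polycarboxylate binds.
4. **Equalise final pH, sodium and potassium.** Acidic stocks and the base used to neutralise them can alter transport themselves.
5. **Investigate any loss.** Normal uptake in equimolar β-mercaptoethanol argues against reduction as the cause. Relief by extra malate suggests competition.
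6. **Record the tolerated level for each carrier.** The suggested ceiling rests on a single bacterial protein and may not hold for plant carriers.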